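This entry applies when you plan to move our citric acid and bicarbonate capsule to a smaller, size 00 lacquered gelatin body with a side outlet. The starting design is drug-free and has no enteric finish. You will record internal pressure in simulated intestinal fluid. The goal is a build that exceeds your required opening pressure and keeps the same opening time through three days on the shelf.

1. Make dried-acid and undried-acid capsules on the same day, and compare burst times and pressures. Dry the acid under vacuum at 55 °C for three nights, then desiccate it for a week. Do not assume this is harmless. In non-enteric, UV-crosslinked size 000 capsules with 0.5 mm outlets, it slows pressurization and loses over half the burst pressure, so expect a penalty here too.

2. If the dried-acid pressure meets your requirement, dry both acid and air and skip to step 6. Drying only the air preserves pressure but allows timing to drift.

3. Otherwise, soak two groups of empty, vented, non-enteric capsules in simulated intestinal fluid with pancreatin at 37 °C, one for each burst time from step 1. Inflate both rapidly to failure at the same rate. Venting separates wetting, the likely but unconfirmed cause, from prolonged load.

4. If the longer soak leaves outlets clearly weaker, soaking contributes, so try shielding them. If both groups remain strong, suspect prolonged load and try reinforcement.

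5. Use the recipe that works in size 000 as your starting point, adapting the masses. It pairs 191 mg of dried acid with 228 mg of bicarbonate. Tecoflex replaces the lacquer beside the powder, in six coats at 2.2% w/w and three at 7.5%. Three coats of 7% w/w Eudragit L100-55, about 13 mg, cover body and outlet. Allow 30 minutes in simulated gastric fluid before intestinal fluid, as an hour risks rupture. Covering and wait provide a two- to threefold gain, and Tecoflex helps only alongside them.

6. Assemble and pouch in foil at 15–19% relative humidity to limit moisture exposure. Store at room temperature without desiccant, which embrittles shells.

7. Retest on day three, since the geometry is new. Adopt the simplest build that meets both requirements, and assign it a three-day expiry.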